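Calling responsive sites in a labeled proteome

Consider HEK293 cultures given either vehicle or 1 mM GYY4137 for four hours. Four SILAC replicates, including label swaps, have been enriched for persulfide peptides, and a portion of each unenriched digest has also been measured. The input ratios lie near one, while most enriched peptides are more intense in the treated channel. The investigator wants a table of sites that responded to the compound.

Donor choice deserves a moment's thought. A short pulse of NaSH or Na₂S can leave nearly all sites unchanged in an assay where polysulfide raises most of them. Findings vary among laboratories, since those salts can increase total persulfidation in other cells over 1 to 24 hours, and the cause of the difference is untested. Anyone using them should pilot their own cells beside a polysulfide control.

These cultures, however, received hours of a slow-release donor, and a broad increase is the expected response. The standard analysis can go ahead.

First remove eluted peptides that lack cysteine. Express every ratio as treated over vehicle, and divide it by the median ratio of non-cysteine peptides in the matching input. The input is the proper reference because centering the eluate would subtract the response itself. Retain peptides quantified in at least three replicates, and test their log ratios against zero with a one-sample t-test. Tabulate those rising at least 1.3-fold with p ≤ 0.05. Detection favors abundant proteins, so a site missing from the table may still respond.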